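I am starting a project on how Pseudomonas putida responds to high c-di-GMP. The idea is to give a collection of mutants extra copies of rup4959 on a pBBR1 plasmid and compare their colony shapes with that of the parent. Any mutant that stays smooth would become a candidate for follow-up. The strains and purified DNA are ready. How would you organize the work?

Your most important choice is to introduce the plasmid by conjugation. One laboratory has reported that electroporation rearranges these constructs, without saying how often. Cells that lose cyclase activity but keep the resistance marker would look just like your candidates.

Set up triparental matings, including wild-type and empty-vector controls. Combine overnight cultures of the recipient, an E. coli plasmid donor and a pRK600 helper, using 0.75 mL apiece. Wash, concentrate into 50 µL LB, and leave on a filter on nonselective agar overnight at 30°C. Collect the cells in 10 mL M9 buffer and spread dilutions on LB containing the plasmid's antibiotic plus 100 µg/mL nitrofurantoin, which removes E. coli.

Streak 50 or more exconjugants from each strain. After 48 hours at 30°C, examine them with a stereomicroscope, record the proportions and keep every type.

A smooth strain becomes a candidate once its plasmid proves intact by digestion or sequencing and it stays smooth after curing, remating and scoring 50 more. Uniformly restored wrinkling implicates the earlier plasmid. Confirm the remaining candidates by complementation.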